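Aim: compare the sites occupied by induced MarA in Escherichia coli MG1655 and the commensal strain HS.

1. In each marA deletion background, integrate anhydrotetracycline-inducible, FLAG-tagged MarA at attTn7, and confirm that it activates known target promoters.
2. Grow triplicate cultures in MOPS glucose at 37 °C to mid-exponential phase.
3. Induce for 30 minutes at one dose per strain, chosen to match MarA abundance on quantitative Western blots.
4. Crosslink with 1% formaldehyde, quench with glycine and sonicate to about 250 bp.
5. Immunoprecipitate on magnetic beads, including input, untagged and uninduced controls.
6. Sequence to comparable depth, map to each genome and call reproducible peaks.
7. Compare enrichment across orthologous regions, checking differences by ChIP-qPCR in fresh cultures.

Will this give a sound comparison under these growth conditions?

A peak height sits at the end of a chain running from inducer to protein, bound DNA and mapped reads, so we should look for places where the two strains could diverge artificially.

Anhydrotetracycline must first enter the cells and stay there. MarA increases efflux and reduces porin expression, and the strains have different envelopes, so equal doses might give unequal induction. MarA is also rapidly degraded by Lon, and a tag could alter that turnover. However, we choose doses by measured protein abundance, which absorbs both effects at the time that matters. Deleting native marA removes untagged competitor, and promoter activation shows that the tagged protein works.

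Once made, MarA can occupy its recognition sites, associate with RNA polymerase or sit on other DNA. Rob and SoxS recognise overlapping sites, and strain-specific DNA could draw some MarA away. Those influences are part of real occupancy in each background, so they do not undermine the comparison. Induction might also fill weak sites that native levels would leave empty, but the aim explicitly concerns induced MarA.

Next we fix and recover the complexes. Formaldehyde is small enough to enter both strains readily, MOPS glucose lacks the abundant peptides that consume it in rich broth, and similar fragment sizes give similar resolution. Highly transcribed regions and sticky DNA can appear as false peaks, but untagged and uninduced samples help expose them. Input accounts for copy number differences along the chromosome if the strains grow at different rates.

Finally, reads from divergent HS sequence could be discarded against an MG1655 reference, imitating lost binding. Mapping to each genome and comparing orthologous regions avoids this. Comparing enrichment also protects us from peaks that merely straddle a calling threshold, while fresh ChIP-qPCR checks for library artefacts.

I would go ahead as planned. I am reasonably confident that the risk of a technical difference masquerading as a strain difference is low at this MarA level and under these growth conditions.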